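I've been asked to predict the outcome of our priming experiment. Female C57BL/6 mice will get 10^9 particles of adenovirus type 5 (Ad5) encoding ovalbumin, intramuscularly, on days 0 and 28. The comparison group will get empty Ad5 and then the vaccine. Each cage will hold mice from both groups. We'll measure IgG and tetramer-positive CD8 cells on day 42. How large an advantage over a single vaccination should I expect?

Cage effects would be the first objection at lab meeting, but mixing the groups within cages answers that.

What holds my attention is that the supposed blank uses the same delivery system as the dose that follows. A host that has seen a delivery system once can intercept it the next time and clear the cells it enters. Leaving out the payload doesn't prevent that lesson from being learned.

So my comparison mice will face their first ovalbumin dose with four weeks of anti-Ad5 immunity behind them. They will probably make less antigen and respond less than a naive mouse would. I expect a wide gap in both IgG and CD8 cells, but I can't say how much of it will come from the primed group going up and how much from the comparison group going down. We could announce a large priming benefit even if two doses were barely better than one.

The point to take back is that empty Ad5 isn't neutral. Prior exposure usually reduces or abolishes both responses to an encoded antigen, and even one exposure can weaken CD8 cells. Other labs haven't all seen the same thing, and antibodies occasionally rise, so my prediction needs its own test.

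I'll ask for a group given buffer on day 0 and 10^9 vaccine particles on day 28, plus a buffer-only group for background. The advantage we report will be two-dose minus buffer-first, on mean log titers for IgG. I'll confirm anti-Ad5 antibodies before the second injection, and estimate empty-first minus buffer-first separately for IgG and CD8 cells, each with a two-sided confidence interval.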